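A quick look down the microscope can persuade you that a protein never goes to lysosomes, the cell's digestive compartments. Block digestion with prolonged bafilomycin treatment, and the protein may collect in the Golgi, an earlier stop. But the drug also disturbs Golgi acidity, probably stalling a journey that would normally be completed.

Amyloid research has a similar trap. Membrane-damaging protein clusters form either from free protein or on existing fibrils. An inhibitor of the fibril route can also neutralise finished clusters, so those made from free protein get assigned the wrong origin. In each case, the tool's second action is read as evidence about its first.

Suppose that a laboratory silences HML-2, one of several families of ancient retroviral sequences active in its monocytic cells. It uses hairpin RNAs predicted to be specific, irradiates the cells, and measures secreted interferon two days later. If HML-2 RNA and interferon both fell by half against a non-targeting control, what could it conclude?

Again one tool is trusted to do one thing, though any wider action would land in the same measurement. The hairpins correspond to the inhibitors, and the other retroviral families to the overlooked process. Since their RNA can also provoke interferon, the likely error resembles the amyloid one, with the target getting too much credit.

Limited evidence indicates that silencing HML-2 can lower even distant families. Possibly they sustain one another through interferon or NF-κB signaling, a link that no sequence search could reveal. The laboratory should measure about five other expressed families, regardless of resemblance, for each hairpin in resting and irradiated cells. If these hold steady within tight confidence limits, it can claim specificity among those tested. If they fall, it should attribute the result to several families, since HML-2 may start the effect without supplying most of the active RNA.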